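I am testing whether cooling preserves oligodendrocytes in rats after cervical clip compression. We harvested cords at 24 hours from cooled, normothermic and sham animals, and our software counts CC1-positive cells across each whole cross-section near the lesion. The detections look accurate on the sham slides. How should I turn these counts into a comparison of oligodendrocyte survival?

Split the counts into grey and white matter first. In mice, grey matter neurons can become CC1-positive a day after contusion, while shams and injured white matter still stain reliably. Whether rat compression does this is unestablished, but such neurons would pass for surviving oligodendrocytes, and your shams cannot warn you. Add NeuN to measure overlap in each group. Because injury can weaken NeuN, count grey matter oligodendrocytes only when nuclear SOX10 accompanies CC1. Compare densities per rat at matched distances. Until then, confine conclusions about oligodendrocytes to white matter.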